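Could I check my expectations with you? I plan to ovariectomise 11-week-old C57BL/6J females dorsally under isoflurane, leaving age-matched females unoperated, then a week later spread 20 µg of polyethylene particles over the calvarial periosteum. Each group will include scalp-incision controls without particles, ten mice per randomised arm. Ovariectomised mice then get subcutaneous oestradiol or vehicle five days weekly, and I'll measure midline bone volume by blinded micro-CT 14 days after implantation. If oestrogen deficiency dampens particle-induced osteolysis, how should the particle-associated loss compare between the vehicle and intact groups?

If oestrogen deficiency dampens the response, the vehicle-treated ovariectomised mice should lose less bone to particles than the intact mice. I'd take each group's loss as the difference from its own scalp-incision controls, since ovariectomy may lower baseline bone volume, and test the interaction between group and particles.

What gives me pause is that the intact mice have no sham operation, so could the earlier surgery itself blunt the response? It would have to alter inflammation at the skull through much of the following two weeks. But a dorsal ovariectomy is brief and far from the calvaria, and its acute stress and inflammation should largely settle within a few days, before the particles go in. Every mouse then has anaesthesia and a scalp incision anyway. Your oestradiol and vehicle groups also share both the ovariectomy and the injections, so a difference between them points to the hormone.

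So your expectation holds: a smaller particle-associated loss with vehicle than in intact mice, with oestradiol at a replacement dose moving it back towards the intact value.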